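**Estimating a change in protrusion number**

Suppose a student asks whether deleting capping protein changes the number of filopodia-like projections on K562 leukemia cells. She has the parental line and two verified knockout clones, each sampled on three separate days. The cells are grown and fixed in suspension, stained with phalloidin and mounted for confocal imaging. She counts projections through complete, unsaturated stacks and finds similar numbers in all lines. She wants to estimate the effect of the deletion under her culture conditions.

Most people would subtract the parental mean from the knockout mean, and here that is correct. To see why, write the expected count as

count = B(s) + g × E(s),

where s is the cell's environment, B is the parental baseline, E is the deletion's effect, and g is 1 for knockouts and 0 otherwise. Subtraction within one environment cancels B and leaves E(s).

Trouble arises when s includes a strongly adhesive coating. Knockout fibroblasts spread on fibronectin can develop heavy stress fibers and adhesions, leaving E near zero even though they form filopodia on bare glass. Such experiments require several substrates.

These cells, however, were grown and fixed in suspension. They never spread on a surface while alive, so substrate adhesion cannot have suppressed their projections, and a coating series is unnecessary.

For each clone and day, calculate d = knockout mean − parental mean. Average the three differences and give the 95% confidence interval as mean(d) ± 4.30 × SD(d)/√3. A narrow interval around zero supports little or no effect in suspended K562 cells.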